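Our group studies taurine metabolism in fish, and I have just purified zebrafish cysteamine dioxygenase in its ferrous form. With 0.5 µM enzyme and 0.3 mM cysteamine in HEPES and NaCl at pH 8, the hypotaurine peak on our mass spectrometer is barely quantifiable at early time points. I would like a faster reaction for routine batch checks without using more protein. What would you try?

Try concentrated glycerol, since water-based buffer may be holding your enzyme back. The mouse enzyme works about seven times faster on dilute cysteamine in 55% glycerol, seemingly because the substrate's amine joins its thiolate on the iron. Whether zebrafish enzyme responds needs testing.

Compare initial hypotaurine formation at 0, 40 and 55% by volume, aerating gently and including no-enzyme controls. Dilute before injection and calibrate each level separately, because glycerol changes ionization. Skip low percentages, and avoid sucrose, PEG-200 and albumin, which inhibit the mouse enzyme. Use the winning condition for every batch.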